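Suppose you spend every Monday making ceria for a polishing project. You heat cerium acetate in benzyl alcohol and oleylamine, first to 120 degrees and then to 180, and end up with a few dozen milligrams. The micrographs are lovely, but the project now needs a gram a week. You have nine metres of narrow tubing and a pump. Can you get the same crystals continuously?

Those crystals form as solids in a hot liquid, and if that liquid travels alone through your tube, you get a blockage. So tee in water before the heat, 1.5 millilitres a minute against 2 of precursor, and let it boil. Resist the urge to pressurize. Secure the open outlet in a vented, shielded receiver in the hood. We think the steam keeps the reacting droplets moving, although that is an inference. Expect roughly twentyfold faster production and uniform crystals of similar shape, about twice as wide. Check that under the electron microscope.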